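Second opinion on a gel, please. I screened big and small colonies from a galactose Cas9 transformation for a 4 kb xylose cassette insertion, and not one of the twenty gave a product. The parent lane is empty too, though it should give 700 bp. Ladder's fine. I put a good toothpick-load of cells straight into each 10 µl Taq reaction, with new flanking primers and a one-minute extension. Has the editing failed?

You can't tell yet, because the empty parent lane means the PCR itself failed.

1. Too many cells is likeliest. Heat a pinhead of cells in 20 µl of 20 mM NaOH at 95°C for ten minutes, spin, and use 1 µl per 25 µl reaction.
2. The new primers may be at fault. Try an annealing gradient on purified parent DNA, alongside a trusted pair, and redesign if only yours fail.
3. One minute won't amplify the roughly 4.7 kb edited product. Pair each flanking primer with a cassette primer for junctions under 1 kb, then confirm positives on purified DNA with a long-range polymerase.

Once the parent gives 700 bp, rescreen both colony sizes. If your plasmid has separate GAL1 promoters for Cas9 and the guide, favor the small ones, since recombination between those promoters tends to give big, unedited colonies.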